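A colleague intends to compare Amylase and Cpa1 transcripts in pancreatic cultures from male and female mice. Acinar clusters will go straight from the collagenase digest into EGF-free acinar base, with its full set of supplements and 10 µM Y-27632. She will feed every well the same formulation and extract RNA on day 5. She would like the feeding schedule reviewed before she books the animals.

The schedule is sound. Staged feeding would be needed if she were restoring enzyme expression in expanded, duct-like organoids, where 10 µM dexamethasone and 0.2 µM picropodophyllin must come out on day 4 to allow strong late Amylase and Cpa1 induction. Her clusters come directly from the digest and have no lost identity to regain. Her medium keeps fresh mouse acini acinar for at least a week without either drug. She should book the animals and use one formulation for all five days.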